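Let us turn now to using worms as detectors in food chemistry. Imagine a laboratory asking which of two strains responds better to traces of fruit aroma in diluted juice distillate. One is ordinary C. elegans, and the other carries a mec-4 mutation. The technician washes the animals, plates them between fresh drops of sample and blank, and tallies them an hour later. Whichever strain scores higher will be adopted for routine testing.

A worm biologist would notice that mec-4 animals have just been washed. They will huddle for about 15 minutes while the aroma dissipates and their competitors get moving. Ignoring worms at the center cannot give that exposure back, so you might choose the wrong detector. Instead, give both strains 15 minutes on plain agar, and look to see that they have spread out. Then add sample and blank, followed 5 minutes later by azide. Wait over 2 hours, equally for both, and count only trapped worms. Your index is sample minus blank, divided by their sum.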